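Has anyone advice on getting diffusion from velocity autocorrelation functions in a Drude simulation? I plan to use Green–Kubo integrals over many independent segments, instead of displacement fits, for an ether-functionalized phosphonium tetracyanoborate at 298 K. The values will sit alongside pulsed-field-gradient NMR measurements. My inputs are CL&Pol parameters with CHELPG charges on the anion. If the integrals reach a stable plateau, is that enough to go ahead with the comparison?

What stands out is the CHELPG tetracyanoborate inside a polarizable phosphonium liquid. At 298 K that combination tends to gather anions together, and it makes both ions diffuse several times more slowly than they should. A plateau tells you that your estimate has converged for the model you supplied. Converged Green–Kubo integrals and displacement fits measure the same coefficient, so both inherit the error.

Assign the anion atomic dipole moment corrected Hirshfeld (ADCH) charges, and expect diffusion to rise something like four- to sevenfold. When you generate the Lennard-Jones table, apply the CL&Pol well-depth reduction exclusively to interactions between oppositely charged ions. Together these choices give realistic density and diffusion. Check what your script does here, since ADCH with every ion pair scaled yields an underdense liquid whose ions diffuse roughly tenfold too quickly.

Your analysis can stay as planned. Re-equilibrate with the new parameters, integrate each species' center-of-mass velocity autocorrelation function over time, divide by three, and put those numbers next to the NMR values.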